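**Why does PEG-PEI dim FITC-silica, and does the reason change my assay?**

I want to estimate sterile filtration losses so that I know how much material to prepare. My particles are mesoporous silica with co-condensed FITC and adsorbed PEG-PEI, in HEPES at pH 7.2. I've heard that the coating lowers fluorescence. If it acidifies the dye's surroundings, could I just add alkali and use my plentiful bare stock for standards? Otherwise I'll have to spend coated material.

**Best answer:** The dimming is real, roughly 5 to 20 times in your buffer, but its cause is unresolved. PEI might trap protons near the dye. Its amines might instead quench fluorescence, or dye might be lost during coating. Alkali could not bring back missing dye, and it has not been shown to make coated and bare signals match.

Spend the coated material. Standards made from it account for its brightness under any of those explanations. With bare standards, any remaining brightness gap would be counted as filter loss.

Reserve some unfiltered suspension of known concentration and dilute it serially in your HEPES. Add 100 µl of 10 M NaOH to 900 µl of each standard, filtrate and blank. Rock overnight, then read them together with excitation at 490 nm and emission at 520 nm.

Filtrate concentration is (signal − blank)/slope. Multiply by the filtrate volume and divide by the input mass to get recovery. Divide the mass you need by that recovery, and prepare that much.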